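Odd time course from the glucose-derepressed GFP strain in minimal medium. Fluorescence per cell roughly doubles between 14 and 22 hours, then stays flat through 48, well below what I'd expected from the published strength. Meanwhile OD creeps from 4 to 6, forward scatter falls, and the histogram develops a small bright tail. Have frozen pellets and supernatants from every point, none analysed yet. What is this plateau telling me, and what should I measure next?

My best bet is that the promoter switched on as glucose ran out, but the cells then made little protein. Creeping OD and shrinking cells fit that. Published strengths often come from rich medium or growth on ethanol alone, and ADH2 in particular can be far weaker after a minimal glucose batch, so check which conditions your figure describes. If yours is HXT7, levelling off at about a day is normal. Expression probably hasn't stopped altogether, since a steady signal per cell with 50% more biomass means more total GFP.

Run the supernatants first for pH, glucose, ethanol and acetate. These should locate the shift and show any fixable causes:

1. If ethanol lingers and pH is near 3 or below, the medium is probably holding them back. Buffer at pH 6 with 100 mM MES, and double any auxotrophic supplements, which can also run out.
2. If ethanol lingers at a reasonable pH, check oxygen, which both respiration and GFP maturation need. Use baffled flasks filled to 10% at 250 rpm, and confirm that the strain grows on glycerol plates.
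3. If glucose and ethanol are both gone early, the cells are starving. Add 1 to 2% ethanol at glucose exhaustion.
4. If glucose persists beyond 22 hours, another nutrient ran out first and derepression is incomplete. Start with 1% glucose.

Meanwhile, reanalyse the cytometry on singlets within a narrow scatter gate, subtracting a nonfluorescent control if you have one. Smaller cells may be hiding a rise in GFP concentration. The bright tail could be doublets, older mothers, autofluorescent dead cells or, with a plasmid, high copy cells, and a viability stain next time will help.

Save the pellets for a GFP western if the supernatants are unrevealing. Rising protein with flat fluorescence points to maturation or folding, while flat protein makes transcript levels the next measurement.

For the repeat, compare your current medium, buffered medium with and without added ethanol, ethanol as sole carbon source, and YPD, all well aerated. If it is bright on ethanol alone but dim after glucose even when buffered, the promoter suits this batch poorly. For a 48 hour harvest, try SSA1, which starts rising before glucose is gone. If even ethanol and YPD stay dim beside a TEF1 control, check the promoter fragment and copy number.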